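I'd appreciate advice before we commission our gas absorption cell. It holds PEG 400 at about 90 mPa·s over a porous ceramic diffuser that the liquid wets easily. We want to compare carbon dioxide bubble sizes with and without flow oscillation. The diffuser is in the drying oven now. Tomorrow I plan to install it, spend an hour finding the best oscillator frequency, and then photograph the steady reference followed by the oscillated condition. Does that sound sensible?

Move the entire steady reference ahead of the frequency search. In liquids like yours, oscillation can leave a diffuser producing steady bubbles roughly a third smaller, so your present plan would undersell the oscillator. Waiting is no guarantee, since recovery may take half an hour or require drying.

Set up on steady gas, let the diameter level off and take every reference photograph. Only then connect the oscillator, match outlet flow and compare sizes against that reference. This behavior has not been widely tested, so take a separate steady series last to see whether your diffuser shows it.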